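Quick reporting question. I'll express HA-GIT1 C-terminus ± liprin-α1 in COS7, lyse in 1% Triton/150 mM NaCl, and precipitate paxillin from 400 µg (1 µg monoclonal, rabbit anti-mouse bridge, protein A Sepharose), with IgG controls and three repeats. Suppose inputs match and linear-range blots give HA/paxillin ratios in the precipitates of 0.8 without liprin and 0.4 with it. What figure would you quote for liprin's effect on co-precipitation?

Let's write down what the ratio means. We are measuring the HA-GIT1 fragment recovered per unit of precipitated paxillin. The two antibodies have different sensitivities, so 0.8 is not a stoichiometry, but that scale factor cancels when we compare conditions blotted together. We get 0.4 divided by 0.8, which is 0.5.

Now suppose 1 µg of antibody captures only part of the paxillin in 400 µg of lysate. Would the complexes left in solution distort the comparison? If we capture 30% instead of 90%, we recover a third as much paxillin and a third as much associated HA, so the ratio stays the same. To manufacture a twofold difference, liprin would have to halve the capture of GIT1-bound paxillin relative to paxillin overall, for example by masking the epitope only in those complexes. Liprin is expected to bind the GIT1 fragment, and nothing here suggests that it covers a paxillin epitope. With the same antibody, bridge and beads in both arms, partial capture is simply sampling.

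We could also get a lower ratio if cotransfecting liprin reduced expression of the fragment or its extraction into Triton. That would need a substantial drop in soluble HA, roughly twofold, and our matched inputs exclude it. The IgG controls cover nonspecific recovery, and the linear-range blots let us take the band ratios at face value.

So we quote a 50% reduction: liprin-α1 coexpression halved the HA-GIT1 C-terminus co-precipitating with paxillin, from a normalised ratio of 0.8 to 0.4, with the spread from the three repeats alongside. We keep the word co-precipitation, since the figure describes recovery under these conditions and is not a binding constant.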